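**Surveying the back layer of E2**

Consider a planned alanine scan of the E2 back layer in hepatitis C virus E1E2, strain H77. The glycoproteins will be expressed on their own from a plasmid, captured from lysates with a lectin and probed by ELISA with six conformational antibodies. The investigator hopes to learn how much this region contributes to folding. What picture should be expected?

Expect the region to look much more tolerant by ELISA than by flow cytometry of fixed, permeabilized cells. The gap is large in this back layer, although the formats appear to agree in most other regions. Its cause is unknown, and neither format is the proven standard for folding. ELISA alone can nevertheless give a reassuring picture of a region where most substitutions impair function.

Plan on both measurements for this region:

1. Find each antibody's linear range on wild type. For flow, start at 0.33–2.0 μg/ml and require signal above five times background.
2. Divide replicate transfections, including wild-type, mock, misfolded and expression controls. Lyse one portion for ELISA at usual and linear-range dilutions. Fix the other in 4% paraformaldehyde and permeabilize it with 0.1% saponin for flow.
3. Subtract mock and express binding relative to wild type. Within each format, flag possible global misfolding when all six antibodies fall below 50%.

Dilution may or may not reconcile the calls, and should be adopted if it does. Even mutants that pass twice can lack function. Report each call with its format, describe remaining conflicts as format-dependent, and do not call the back layer tolerant without independent stability or functional evidence.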